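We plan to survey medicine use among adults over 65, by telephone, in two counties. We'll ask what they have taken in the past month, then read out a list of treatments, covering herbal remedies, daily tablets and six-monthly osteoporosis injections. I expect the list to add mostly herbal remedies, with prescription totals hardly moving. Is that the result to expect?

Your forecast assumes that anything supplied by a clinician will be volunteered. But an open question catches only what people think it refers to, and a treatment that works for months unattended may not seem to qualify.

Someone injected in spring may not feel that she "took" anything in summer. Your first question could therefore understate prescription treatment, and make coverage look poor.

In contraceptive surveys, naming each method can uncover plenty of modern use, rivalling the gain for traditional methods and sometimes doubling implant and injectable reports. The explanation is untested and groups disagree on the findings, so for your medicines I would suspect a rise without predicting its size.

Check it in a pilot. Read every unmentioned item to everyone, including those who report nothing. Describe the injection, and ask whether one was covering them during the past month. Keep volunteered and prompted answers separate, and calculate the gain for each treatment, counting people who use both kinds in both totals. If injections rise sharply, ask for the last injection date and compare interviewers.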